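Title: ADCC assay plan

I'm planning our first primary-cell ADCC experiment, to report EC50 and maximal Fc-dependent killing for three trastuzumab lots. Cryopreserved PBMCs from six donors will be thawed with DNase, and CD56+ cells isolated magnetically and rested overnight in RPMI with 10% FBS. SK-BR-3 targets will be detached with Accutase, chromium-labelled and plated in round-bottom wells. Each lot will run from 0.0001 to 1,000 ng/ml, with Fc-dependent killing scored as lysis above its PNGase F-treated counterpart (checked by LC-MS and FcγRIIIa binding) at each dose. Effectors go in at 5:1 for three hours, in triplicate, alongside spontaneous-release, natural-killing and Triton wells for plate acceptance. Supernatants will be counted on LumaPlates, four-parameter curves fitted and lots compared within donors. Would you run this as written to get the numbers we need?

We need a clear killing window and a trustworthy upper plateau, so let's check both. Thawed NK cells can be sluggish, but an overnight rest helps them recover, and HER2-rich SK-BR-3 cells are sensitive targets. Three hours at 5:1 should give measurable chromium release without added cytokine. Accutase should leave ample HER2, and comparing lots within donors largely handles differences in Fc receptor genotype.

Now let's sketch the dose curve. With this much antigen, our EC50 might be roughly 1 ng/ml or lower, which puts the top dose around a thousand times above it. That is good for defining the plateau, but it demands a lot of the control we intend to subtract.

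PNGase F treatment greatly weakens FcγRIIIa binding, yet it does not guarantee an inert antibody. A densely coated target offers many weak contacts at once, which may trigger NK cells even when a binding assay looks negative. Traces of undigested antibody matter too. As a rough illustration, 0.1% remaining at 1,000 ng/ml is 1 ng/ml of active material, although competition for HER2 would blunt its effect. Our LC-MS and binding checks can confirm good digestion without excluding killing at the top doses.

If we draw both curves, the intact antibody levels off early, while the treated one may start climbing late. Their difference then bends downward, because we are subtracting killing that is itself Fc-dependent. A four-parameter fit would underestimate the maximum and probably the EC50, and digestion differences could masquerade as lot differences. Meanwhile, the subtraction buys us little, since HER2 blockade alone should release almost no chromium in three hours.

I would keep the bench work and change the scoring. We should calculate both numbers from lysis above each donor's existing natural-killing wells, and plot the PNGase F curves separately as specificity controls. I cannot be sure residual killing will appear, but I am fairly confident this baseline is safer, and it costs no extra wells.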